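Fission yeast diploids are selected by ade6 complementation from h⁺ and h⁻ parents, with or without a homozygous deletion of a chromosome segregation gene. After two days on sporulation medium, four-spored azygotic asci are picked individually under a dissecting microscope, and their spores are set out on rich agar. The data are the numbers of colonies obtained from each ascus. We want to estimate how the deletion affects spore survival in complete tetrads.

Start with what enters the denominator. A bulk DNA profile counts every cell, including those that express one mating type or mate, which is why it calls for nonswitching diploids. Here, only azygotic asci are counted. Each came from a cell that completed meiosis without mating again, so neither unwanted class contributes.

The usual estimate therefore holds. N asci supply 4N spores. If each survives with probability v, the expected colony count C is 4Nv, giving v = C/(4N). Compare v between genotypes, using independently isolated diploids as replicates.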